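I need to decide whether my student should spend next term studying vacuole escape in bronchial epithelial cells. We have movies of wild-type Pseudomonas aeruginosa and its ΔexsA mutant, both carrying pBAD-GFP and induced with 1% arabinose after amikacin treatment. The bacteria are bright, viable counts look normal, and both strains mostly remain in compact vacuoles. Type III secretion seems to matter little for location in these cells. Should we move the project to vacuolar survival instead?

Changing projects now could mean abandoning a real phenotype that your label has weakened. Arabinose can lower effector secretion and cytoplasmic spread in bacteria carrying pBAD-GFP. The mutant is vacuolar anyway, so the gap narrows, and brightness and viable counts may reveal nothing.

First, image wild type with pBAD-GFP alongside wild type with a type III secretion promoter driving GFP, which needs no arabinose. Compare the fraction of invaded, propidium iodide-negative cells showing spread. Also grow wild type with and without pBAD-GFP, each with and without arabinose, trigger secretion with 2 mM EGTA, and run precipitated supernatants on a gel, normalized to culture density.

Unless induction preserves both spread and secretion, repeat your comparison with the reporter in wild type and induction only in ΔexsA. You cannot rescale the old movies, because the evidence covers one background and construct and supplies no correction factor.

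The reporter misses bacteria whose secretion system stays off, so it undercounts the vacuolar population. Add inside/outside antibody staining of parallel fixed wells, and then choose the project.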